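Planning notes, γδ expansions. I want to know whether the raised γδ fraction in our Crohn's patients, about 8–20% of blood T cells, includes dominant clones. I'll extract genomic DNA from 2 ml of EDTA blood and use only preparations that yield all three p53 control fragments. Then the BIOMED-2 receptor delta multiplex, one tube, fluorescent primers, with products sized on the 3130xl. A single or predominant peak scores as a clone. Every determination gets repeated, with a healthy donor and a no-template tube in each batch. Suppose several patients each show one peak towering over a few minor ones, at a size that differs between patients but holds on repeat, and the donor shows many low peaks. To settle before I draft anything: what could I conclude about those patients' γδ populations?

The multiplex amplifies across rearranged delta junctions, whose lengths vary widely because of multiple D segments, trimming and added nucleotides. A diverse population therefore spreads over many sizes, while an expanded clone piles its product into one.

Could unrelated rearrangements of equal length build the tall peak? Some will share its position, but they would fill neighbouring sizes too, giving a spread like the donor's. To tower over everything, many independent cells would have to converge on one length, and a different length in each patient, which is implausible for such variable junctions. The patient-specific sizes also argue against a shared artefact, and agreement on repeat, from intact DNA with plenty of γδ cells, argues against chance amplification of a few templates.

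With clean no-template tubes, I can conclude that these patients' circulating γδ populations contain dominant clonal expansions. Sequencing isn't needed for that call. Peak height gives only a rough guide to clone size, and clonality alone implies neither malignancy nor Crohn's as the cause. Draft as "a reproducible dominant TCRδ rearrangement, indicating clonal expansion."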